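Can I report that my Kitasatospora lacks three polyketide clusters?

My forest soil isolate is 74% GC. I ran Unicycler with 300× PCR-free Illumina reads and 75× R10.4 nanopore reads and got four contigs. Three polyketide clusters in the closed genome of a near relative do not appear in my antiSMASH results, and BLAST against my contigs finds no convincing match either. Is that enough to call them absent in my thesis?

Not yet, because both searches examined the same assembly. Unicycler begins with an Illumina graph and mostly uses nanopore reads to untangle it. At extreme GC, that graph can omit whole clusters. Your depth, library preparation and contig count do not rule this out, and upwards of a tenth of the genome could be missing.

You already have the data to find out.

1. Most importantly, make a nanopore-only assembly with Canu or similar. Try several read subsets and look for a plateau in length and contiguity. GC-rich genomes may keep improving until about 70×.
2. Decide on polishing. Your R10.4 depth exceeds 40×, so expect little benefit from short reads. Older chemistry would need Pilon or equivalent to keep indels from spoiling gene calls. Be wary of frameshifts wherever Illumina reads do not map uniquely.
3. Align the new assembly to the old one and calculate (long-read length − hybrid length) / hybrid length. Leave out contaminants and duplicated contig ends. Suspect library bias where added regions have typical nanopore coverage but hardly any Illumina coverage.
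4. Run antiSMASH on both, because either can miss something. Compare the clusters as DNA, since frameshifts can defeat protein searches. Note splits and contig-edge hits so you do not count one cluster twice.
5. Map your raw nanopore reads to the relative. End-to-end coverage of a cluster indicates that you have it. No coverage specific to it supports absence, particularly when reads run directly between its flanks.
6. Claim absence only when steps 1 and 5 both support it. Otherwise, report a missing cluster as "not detected in this assembly" and give the method. Your comparator's extra clusters might just reflect its completeness.

Results are mixed between groups, with near-complete hybrids possible around 30–68% GC and little evidence at yours, so let these checks decide.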